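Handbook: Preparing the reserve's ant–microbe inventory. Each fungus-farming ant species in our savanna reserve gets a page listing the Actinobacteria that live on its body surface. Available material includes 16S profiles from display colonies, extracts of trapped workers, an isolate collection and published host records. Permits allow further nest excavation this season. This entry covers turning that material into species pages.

Listing every detection would overstate natural associations. Captive ants can acquire surface Actinobacteria, including *Pseudonocardia*, and whole workers contribute internal bacteria. The first three steps matter most.

1. Annotate each record with time in captivity, tissue, detection method and number of colonies. High counts and clean controls cannot rule out colonization indoors, and the persistence of native strains in *Acromyrmex* does not validate other genera.
2. Preserve callows and foragers from several nests on the spot, since bacterial loads vary with age. Sequence propleural plates and guts separately, because a 97% 16S match cannot distinguish their *Pseudonocardia*. Skip culturing, which can exaggerate rare strains.
3. Write "present" for consistently positive field cuticles and "absent" for adequately sampled negative ones. Where a display colony contradicts a field absence, add "probable laboratory acquisition". Write "unknown" if only captive or whole-body evidence exists.
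4. Keep separate columns for cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria generally. Glands and white coatings do not identify a genus.
5. Compare weak signals with blanks and known field carriers. Do not demand dominance, as Actinobacteria usually supply less than a quarter of field reads.
6. Qualify absences. With n independent colonies all negative and reliable detection, the 95% upper bound on prevalence is 1 − 0.05^(1/n). Five negative nests still allow about 45%.
7. See whether contradictions vanish under stricter evidence criteria. Redo the scoring with and without rarefaction, and with sporadic carriers counted each way, to expose fragile entries.
8. Resample newly collected colonies after months indoors to test acquisition directly. Existing evidence is geographically narrow and rests on few captive colonies, so rates and sources are unknown.
9. Name the populations and body sites examined on each page. Plates alone can miss carriers such as *Apterostigma dentigerum*, whose sparse growth may lie elsewhere.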